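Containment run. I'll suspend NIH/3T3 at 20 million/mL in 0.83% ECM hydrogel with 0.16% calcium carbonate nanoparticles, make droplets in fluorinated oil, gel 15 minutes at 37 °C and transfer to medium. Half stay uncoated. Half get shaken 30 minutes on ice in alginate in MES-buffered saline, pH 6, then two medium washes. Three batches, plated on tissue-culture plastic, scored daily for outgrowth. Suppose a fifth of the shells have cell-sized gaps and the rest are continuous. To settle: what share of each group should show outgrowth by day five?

To count as outgrowth, a cell has to be loaded, survive coating, leave its droplet and attach to the plastic. Loading should not limit you: a droplet 100 to 200 µm across would hold roughly 10 to 80 cells, so almost none will be empty.

Survival matters because only the coated group sees the cold, acidic bath, and dead cells would look perfectly contained. Your carbonate amounts to about 16 mM calcium within the droplet if it all dissolves, and that calcium diffuses outward and binds alginate as it is released. Cells routinely tolerate alginate gelation in 50 to 100 mM calcium chloride, and 30 minutes at pH 6 on ice is a mild stress for 3T3 cells, especially as dissolving carbonate consumes acid. To keep a leaky capsule negative, the bath would have to disable nearly all its cells, which is unlikely.

The shell must then keep its calcium through the washes and culture. Phosphate and sodium can weaken alginate, but ordinary DMEM supplies about 1.8 mM calcium and you have no chelation step, so continuous shells should last five days. Fibroblasts cannot digest alginate or pass through its pores. Where there is a cell-sized gap, motile, dividing cells have days to find it, although a gap facing away from the plastic, or a core that contracts from the wall, may delay escape.

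By day five, expect outgrowth from nearly all uncoated droplets, mostly starting in the first day or two, and from roughly a fifth of the coated ones, perhaps somewhat fewer. The coated positives should appear later and come from the gapped shells, while the continuous shells contain their cells.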